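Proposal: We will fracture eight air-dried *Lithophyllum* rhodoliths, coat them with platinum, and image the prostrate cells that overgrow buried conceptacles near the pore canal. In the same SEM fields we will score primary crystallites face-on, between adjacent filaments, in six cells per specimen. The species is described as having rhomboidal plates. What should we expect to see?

Review: One small patch of tissue will speak for each specimen, which made me pause. When a character looks different from one part of an organism to another, the sampling site can decide the score. In *Lithophyllum*, a species with rhomboidal plates can pass for a granular one, possibly because crystallites dissolve and regrow.

That mistake, however, comes from reading the perithallus or epithallus. Prostrate cells spreading over a conceptacle roof are secondary hypothallus, the tissue in which the plates are clearest. The applicants are already looking in the right place.

They should expect thin, tightly packed rhomboids about 0.3–0.4 µm across, sometimes stacked. Results vary between laboratories, and the six cells already planned will serve to check the shape in their material. I recommend scoring these hypothallial walls as proposed.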